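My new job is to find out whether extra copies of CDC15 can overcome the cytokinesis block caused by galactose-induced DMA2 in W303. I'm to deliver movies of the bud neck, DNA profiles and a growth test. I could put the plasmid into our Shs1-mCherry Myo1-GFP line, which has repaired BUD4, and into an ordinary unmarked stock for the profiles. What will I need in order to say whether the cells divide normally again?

I should get the movies and profiles from one strain. With TEM1-Q79L as the suppressor, septin clearance and growth recover with either BUD4 allele, while division by cytometry fully recovers only with W303's own truncation. Splitting assays between backgrounds then makes a partial rescue look complete. That isn't established for extra CDC15, but matching costs me almost nothing.

First I'll confirm repaired BUD4 in the marked line and its wild-type counterpart. My three strains will be wild type with empty vector, GAL-DMA2 with empty vector, and GAL-DMA2 with the CDC15 plasmid. I'll grow them in selective raffinose medium and look them over before induction, so I know they start out healthy.

For movies, I'll allow about 90 minutes in galactose, then capture both channels at 2-minute intervals for 2 hours at 30 °C.

For profiles, I'll arrest those same strains in G1, add galactose to 1%, and release 30 minutes later into raffinose plus galactose at 30 °C. I'll sample until well after the wild type regains its 1C peak. I'll also spot them on galactose plates, and keep separate scores for septin clearance, constriction, division and growth.

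Then the profiles decide how much more work there is. If both GAL-DMA2 strains lack the returning peak, I'll digest their walls to see whether the cells are just stuck together. I'll also compare vector and CDC15 in GAL-DMA2 cells with the native truncation, and blame BUD4 only if rescue changes with the allele. A knockout won't do for that comparison, since deletion alone clears septins in most cells overexpressing DMA2, while the truncation leaves splitting blocked.

If instead the peak returns normally with CDC15 and stays absent with vector, I'll report rescue in BUD4-repaired W303 and make no more strains.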